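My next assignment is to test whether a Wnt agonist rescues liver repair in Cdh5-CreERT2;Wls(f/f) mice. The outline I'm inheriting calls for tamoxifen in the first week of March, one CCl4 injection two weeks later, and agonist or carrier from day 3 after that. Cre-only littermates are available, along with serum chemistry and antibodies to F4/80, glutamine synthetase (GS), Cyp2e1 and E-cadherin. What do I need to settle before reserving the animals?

The usual instinct would be to finish the knockout, injure the mice and see whether the agonist helps. But mutants induced two weeks before a single CCl4 dose have no visible damage, so I'd be testing rescue with no lesion to mend. I can't count on a thin necrotic ring from their leftover Cyp2e1-positive layers, either. They are protected despite that staining.

So the main change is to put CCl4 ahead of tamoxifen. I'll reserve uninduced mutants and Cre-only littermates, split each genotype between CCl4 and oil, and split those groups between agonist and carrier. On day 0, I'll inject CCl4 intraperitoneally at 1 μL/g, diluted fourfold in corn oil. Every mouse then gets three consecutive daily intraperitoneal tamoxifen injections of 250 mg/kg each.

I'll take ALT/AST on day 2, before any agonist, expecting similar rises across the injured groups. Treatment starts on day 3. On day 5, I'll stain for F4/80, and I expect perivenous infiltrates in injured, carrier-treated mice of both genotypes.

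GS, Cyp2e1 and E-cadherin follow on days 5, 7 and 15. Without agonist, controls should recover their zonation, while mutants should show hardly any GS, a slim Cyp2e1 zone and E-cadherin around the central veins. Uninjured mutants reach that same state by two weeks. If the agonist restores these markers in the oil group too, I can claim an effect on zonation, but those stains alone won't show rescued repair.

I also want a small run beforehand, with about three mice per genotype plus oil-treated mutants, comparing enzymes on days 1 and 2 and necrosis on day 2. Unequal injury there would stop me from explaining later genotype differences purely by repair. I'll rewrite the outline with CCl4 first, book that pilot, and start the agonist cohort once injury matches.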